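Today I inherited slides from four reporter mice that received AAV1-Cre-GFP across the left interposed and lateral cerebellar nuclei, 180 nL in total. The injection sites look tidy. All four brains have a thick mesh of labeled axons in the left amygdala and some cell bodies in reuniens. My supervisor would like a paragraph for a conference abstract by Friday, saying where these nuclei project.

A rushed abstract would credit the cerebellum with connections that may be parabrachial. Even tidy injections can infect that nucleus, probably via the superior cerebellar peduncle, and could do so four times running.

I'll search the whole left parabrachial nucleus, comparing its GFP with the core and ventrolateral thalamus under matched imaging. Nuclei rivaling the core suggest direct infection, though this guide is rough and unvalidated. Substantial infection or robust parabrachial output labeling disqualifies a mouse, so that amygdala mesh may cost us all four. Both regions remain unresolved without independent tracing.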